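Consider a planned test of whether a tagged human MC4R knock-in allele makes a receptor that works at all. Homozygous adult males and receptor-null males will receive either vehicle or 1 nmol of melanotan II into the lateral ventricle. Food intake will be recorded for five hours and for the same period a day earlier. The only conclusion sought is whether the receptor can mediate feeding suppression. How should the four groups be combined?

Start with each mouse's ratio R of intake after injection to its earlier intake, which adjusts for individual appetite. Within a genotype, vehicle and drug groups share the effects of handling and injection. Subtracting their means removes those effects:

D = mean R after vehicle − mean R after drug.

In null mice, D contains only drug effects that do not need MC4R, which we call N. In knock-ins it also contains the receptor's contribution, M. Taking N as common to both lines gives:

D(knock-in) − D(null) = (M + N) − N = M.

This is the genotype-by-treatment interaction in an ordinary two-way model.

A strong dose becomes a problem when the response is taken as evidence of normal sensitivity, since a less sensitive humanized line can respond normally to it. Here the question is only whether M exceeds zero, and a receptor with reduced sensitivity still counts as working. One high dose is enough.

Run the four groups as planned and estimate M with its confidence interval. If the interval lies above zero, conclude that the knock-in receptor is functional.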